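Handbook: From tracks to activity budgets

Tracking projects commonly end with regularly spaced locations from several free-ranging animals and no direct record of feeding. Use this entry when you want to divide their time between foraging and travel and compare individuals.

1. Fit the usual pooled search-and-transit hidden Markov model as a baseline only. It can count broad searching as transit, unevenly across animals.
2. Fit a pooled alternative with focused search, broad search and transit, so intermediate movement has somewhere to go.
3. Judge them on mapped tracks, since BIC favours complexity. Retain a coherent third state that limits transit to rapid, directed movement.
4. Compare individuals' total search under both before interpreting it as putative foraging, because different search scales can masquerade as different budgets.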